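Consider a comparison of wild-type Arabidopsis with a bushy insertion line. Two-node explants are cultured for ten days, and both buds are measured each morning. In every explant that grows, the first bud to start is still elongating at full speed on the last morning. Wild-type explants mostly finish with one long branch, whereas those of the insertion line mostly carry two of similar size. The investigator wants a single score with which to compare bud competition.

The appropriate score is the endpoint relative growth index, RGI = longer bud length / combined length. It runs from 0.5 for equal buds to 1 for complete dominance.

Final lengths can mislead when a dominant branch stops and its suppressed partner then catches up. Here the leading buds were still growing at full speed when the assay ended, so no such handover took place, and the index can be read in the usual way.

First identify the explants with at least one active bud, taking growth above about 2.5 mm/day as active and confirming that this separates slow from rapid growth in the records. Report the percentage of active explants for each genotype. Leave the others out of the index, since two dormant buds may be equal without competing at all.

Next calculate day-ten RGI for each active explant and compare the genotypes. A lower RGI in the insertion line supports weaker competition between its buds. Give the longest bud's lag and maximum growth rate as separate traits.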